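Until enough time has passed, a slow process and an absent one give the same observation. Bacterial mutants that resist an antibiotic usually form colonies near a spot of it within two days. Under sulfonamides they need up to a week, so the usual inspection finds bare agar and wrongly suggests that no mutant is resistant.

**Exercise**

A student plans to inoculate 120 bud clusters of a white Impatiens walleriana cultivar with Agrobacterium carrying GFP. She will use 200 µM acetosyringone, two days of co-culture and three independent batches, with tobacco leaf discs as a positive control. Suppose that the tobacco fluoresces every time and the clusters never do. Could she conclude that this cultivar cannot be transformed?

**Solution**

She has given both tissues an allowance of time that suits the quicker one, and such an allowance hides any ability that emerges later. Tobacco stands for the mutants that appear promptly, and the dark clusters for the bare agar. Her control shows that the bacteria work, while her replicates merely repeat the cutoff. She could discard a usable cultivar.

The resemblance is one of pattern, since the reason for the delay in Impatiens is unknown. Its bud clusters typically show nothing after two days of co-culture, whereas six or seven days gives expression in about 30%. She should repeat with six days at 24°C in darkness before judging. Prolonged contact risks bacterial overgrowth, so each dish of ten clusters should contain no agar, only filter paper dampened with about 40 µL of inoculation medium.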